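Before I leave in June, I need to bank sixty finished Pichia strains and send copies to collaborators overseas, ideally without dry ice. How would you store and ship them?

I'd bank them as glycerol stocks at −80 °C and ship them on agar at ambient temperature.

1. Grow a verified single colony of each overnight in YPD at 28 to 30 °C. Stable integrants need no selection, but keep it on for episomal plasmids.
2. Mix 700 µL of culture with 300 µL of sterile 50% glycerol. Freeze three cryovials per strain, split between two freezers, and leave one as an untouched master.
3. After a week, streak a scraping from each working vial to confirm recovery and purity.
4. Inoculate small YPD slants or stabs in 2 mL screw-cap tubes from those streaks. Grow for two days with the caps loose, then tighten, seal and pack in a leakproof bag with absorbent. They will tolerate a few weeks if kept from heat.
5. Ask recipients to streak and freeze them on arrival.

For cheaper postage, dry dense culture onto sterile filter discs and wrap each in sterile foil. Recipients revive them on YPD plates, but test a few first.

Start the transfer agreement and import paperwork for modified organisms now, and check whether your parent strain's licence restricts sharing. Ship by early May to allow for replacements, and leave a colleague a spreadsheet of genotypes, markers and box positions.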